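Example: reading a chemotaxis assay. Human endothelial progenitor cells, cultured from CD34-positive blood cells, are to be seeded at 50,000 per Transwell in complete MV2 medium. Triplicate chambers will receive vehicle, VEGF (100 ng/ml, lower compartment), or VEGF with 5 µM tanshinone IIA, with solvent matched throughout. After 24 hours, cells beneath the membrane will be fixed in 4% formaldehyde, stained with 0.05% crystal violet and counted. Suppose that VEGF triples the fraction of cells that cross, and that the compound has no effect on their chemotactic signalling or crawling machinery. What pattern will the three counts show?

To be counted, a cell has to attach, survive, cross and stay on the underside through fixation, and it may divide along the way. I'll assume that cells left on top are wiped off. Losses into the lower well or the washes should take a similar share from each group.

Could tanshinone IIA remove cells by killing or detaching them? It can be cytotoxic, but erasing a threefold response would mean losing about two thirds of the cells. That seems unlikely in one day at 5 µM, particularly as serum in complete MV2 will bind much of this lipophilic compound.

I also wonder about division, since the medium supports growth and a daughter cell stains just like a migrant. However, freshly seeded cells will probably manage less than one doubling, so partial slowing would trim the count only modestly. Extra growth with VEGF could likewise raise both VEGF counts a little.

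I expect roughly 1:3:3 for vehicle, VEGF and VEGF plus tanshinone IIA, with the last perhaps slightly below VEGF alone. A parallel 24-hour count of viable, attached cells would show whether any small shortfall reflects cell number.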